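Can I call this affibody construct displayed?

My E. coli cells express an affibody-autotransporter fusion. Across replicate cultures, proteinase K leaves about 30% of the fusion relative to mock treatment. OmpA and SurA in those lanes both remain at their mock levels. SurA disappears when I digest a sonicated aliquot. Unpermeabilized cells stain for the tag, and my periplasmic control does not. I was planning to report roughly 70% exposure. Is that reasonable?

**Best answer**

Yes, the ordinary reading holds here. Fusion loss overstates display when a construct damages the envelope and lets the enzyme digest material inside the cell. OmpA alone can conceal that, and the telltale sign is a soluble periplasmic protein falling along with the fusion.

Your SurA is fully retained in the very cells that lost the fusion. Its disappearance after sonication shows that the enzyme would have destroyed it given access. Leakage is therefore contributing little, and you have no reason to alter the induction or digestion.

Go ahead and subtract the fraction remaining from one, which gives 1 − 0.30 = 0.70. Do this for each culture and report the mean and spread. Your staining already provides independent support for a surface location.

You could write, "Approximately 70% of the fusion was accessible to proteinase K on intact cells, while SurA and OmpA were retained." Keep the word "approximately", because densitometry is semi-quantitative, and show the control bands in the figure.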